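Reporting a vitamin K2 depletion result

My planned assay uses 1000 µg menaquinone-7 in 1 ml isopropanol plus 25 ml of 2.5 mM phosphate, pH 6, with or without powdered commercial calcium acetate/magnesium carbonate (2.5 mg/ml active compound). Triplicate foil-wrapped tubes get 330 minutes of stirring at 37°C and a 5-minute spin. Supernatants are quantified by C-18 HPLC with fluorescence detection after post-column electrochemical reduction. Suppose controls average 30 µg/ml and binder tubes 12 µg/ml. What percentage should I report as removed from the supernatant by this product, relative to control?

Let's follow the menaquinone-7 from the start. We put 1000 µg into 26 ml, giving about 38.5 µg/ml. It is practically insoluble in water, and 4% isopropanol helps little, so most of it becomes a fine dispersion. During stirring and spinning, some can stick to the tube or stir bar, or separate out. Our controls retain 30 µg/ml, or 78% of the input, and using them as the denominator allows for that background loss.

Now we add the powder. The vitamin can adsorb to carbonate or excipients, come down with calcium phosphate, or aggregate as the divalent ions dissolve. Could those last two routes account for much of the drop? They could, which would matter if we claimed a binding affinity. But each is removal from the supernatant caused by the product, so each belongs in our number.

Could the vitamin turn into something else instead? Magnesium carbonate will overwhelm 2.5 mM phosphate and raise the pH, and menaquinones are sensitive to alkali and light. However, we have foil-wrapped tubes and only mildly alkaline conditions for five and a half hours, so destruction is unlikely to explain much of so large a loss. The final pH is worth recording.

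Finally, we inject the supernatant. To mimic this depletion, dissolved product would have to suppress reduction or fluorescence by more than half. Calcium, magnesium and acetate leave a C-18 column long before the strongly retained vitamin, so that is implausible.

We therefore report (30 − 12)/30 = 60% removed from the supernatant relative to control, under these assay conditions. That corresponds to 18 µg/ml, or about 470 µg per tube. Using the nominal input would give 69% and wrongly credit the product with losses that also occur without it.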